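If an organism survives losing a gene, did it need that gene? In the fungus Candida albicans, independently made deletion strains can all turn out to have two matching copies of a long chromosome stretch where their parent had two different ones. Possibly only cells with that second change can tolerate the loss.

The difficulty is a general one. Obtaining enough cells to study means growing them, and growth favours those that have found a way around the damage. A check of the intended edit will still come back correct.

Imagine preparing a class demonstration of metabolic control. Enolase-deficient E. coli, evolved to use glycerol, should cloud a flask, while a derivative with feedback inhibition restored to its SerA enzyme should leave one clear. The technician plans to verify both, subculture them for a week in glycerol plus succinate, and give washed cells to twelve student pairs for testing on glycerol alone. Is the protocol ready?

That week gives the derivative many generations in which to get around its defect. Restored inhibition is the equivalent of the fungal deletion, and a fresh serA mutation is the unnoticed second change. Succinate lets all the cells grow, but glycerol probably lets those mutants grow faster. Since the class shares one culture, all twelve pairs could see two cloudy flasks and learn that feedback makes no difference.

The protocol needs a different preparatory medium, because one containing the test substrate can stock the experiment with suppressors before it starts. Whereas the fungus may need its second change simply to live, these bacteria can be raised without theirs. Use M9 with 40 mM succinate and xylose, for which 5 to 10 mM is a sensible guess. In this evolved background, that prevents escape on glycerol for more than five days, though the reason is unsettled. Drop the week of subculturing, and start about eight separate cultures from verified colonies on glycerol-free plates.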